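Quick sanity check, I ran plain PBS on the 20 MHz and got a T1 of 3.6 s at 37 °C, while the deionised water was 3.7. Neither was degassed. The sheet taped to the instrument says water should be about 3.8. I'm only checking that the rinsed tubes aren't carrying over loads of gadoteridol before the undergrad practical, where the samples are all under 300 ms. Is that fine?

Yes, that's fine. Those are normal values for undegassed water and PBS at 37 °C, and small differences in temperature, dissolved oxygen or the fit can easily account for 0.1 to 0.2 s.

Even if the whole gap between your PBS and the sheet were gadoteridol, it would be only 0.015 s⁻¹, or about 5 µM. Your practical samples relax at more than 3.3 s⁻¹, so that would change them by less than 0.5%. Your rinsing is good enough, so go ahead and use the tubes.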